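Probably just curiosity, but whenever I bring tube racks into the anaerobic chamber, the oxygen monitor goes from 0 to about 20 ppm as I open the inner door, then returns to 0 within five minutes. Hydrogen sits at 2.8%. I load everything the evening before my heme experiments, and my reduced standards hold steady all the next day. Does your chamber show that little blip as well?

I don't have a chamber of my own, but that blip is entirely normal. Airlock cycling leaves a trace of oxygen, and racks carry a little more in their crevices. A return to zero within five minutes shows that the catalyst is working, and 2.8% hydrogen is in the usual range.

Loading the evening before gives the plastic time to release much of its dissolved oxygen, and your steady reduced standards are good evidence that conditions are right for the heme work. There's nothing to change. If recovery ever becomes noticeably slower with similar loads and hydrogen levels, that's your cue to regenerate the catalyst.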